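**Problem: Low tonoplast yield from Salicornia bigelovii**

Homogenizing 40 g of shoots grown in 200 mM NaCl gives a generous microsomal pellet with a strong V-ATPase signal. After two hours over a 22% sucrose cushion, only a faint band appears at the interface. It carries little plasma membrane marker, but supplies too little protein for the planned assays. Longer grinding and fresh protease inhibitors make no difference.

Look for the missing tonoplast below the cushion. In these shoots its density is estimated at 1.11–1.13 g/mL (roughly 26–31% sucrose), so most travels through 22% however well you grind.

Since that range is approximate, establish your own. Spin fresh microsomes on a continuous 20–45% (w/w) gradient at 4°C and 100,000 × g for 14 hours. Follow V-ATPase and sucrose concentration through twelve fractions. Rebuild the steps with one slightly lighter and one slightly denser than the marker peak, and recover the band where they meet.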